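# Reading the optical redox ratio in chronic respiratory defects

LPS-activated mouse B cells with impaired mitochondrial DNA replication respire less than controls, yet have lower NAD(P)H fluorescence and a higher FAD/(NAD(P)H+FAD) ratio. Their NAD(P)H stays near resting levels, while FAD is similar to or higher than in controls. Ranking respiration by this ratio therefore puts them in the wrong order. The usual expectation, rising NAD(P)H and a falling ratio, holds for acute oligomycin treatment of activated controls and Jurkat cells.

The replication defect causes the shift, directly or indirectly, but why NAD(P)H stays low is unknown. Incomplete metabolic activation is one possibility. Deleting the glucose transporter GLUT1, which impairs mitochondria secondarily, gives the same pattern, so the pattern does not identify a primary respiratory lesion. Whether it extends to other respiratory lesions, T cells or human cells is not established.

A workable approach is to read the baseline ratio alongside the response to oligomycin, which in glucose-free medium raises NAD(P)H in activated controls but not in the mutants. Healthy resting cells can also lack a rise, so a flat response suggests a defect only when controls in the same activation state and medium respond.

Prepare resting and activated cells of each genotype, activating with 10 µg/ml LPS for 72 hours. Compare matched surface-marker subsets, including unrecombined cells from the same culture where available. Equilibrate for 45–60 minutes at 37 °C and 5% CO2 in glucose-free assay medium, then run flow cytometry at 20–22 °C. Excite at 355 nm, collect NAD(P)H at 450/50 and FAD at 560/40, and calculate the ratio from live-cell medians. Read separate aliquots with 10 mM glucose. This lowers the mutant ratio and may narrow the gap, although the gap also appears in full assay medium.

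Results differ between labs, so check the direction in your own cells.

Read scatter-matched cells before and after adding 10 µM oligomycin:

- If activated controls don't respond, check dose, activation and viability.
- If only controls respond and mutants start with higher ratios, suspect a defect and confirm by oxygen consumption.
- If both respond, don't infer a defect from ratios alone.
- If mutant baseline ratios aren't higher, don't assume the reversal.

If you cannot run this check, report both fluorescence signals and do not rank respiration by the ratio.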